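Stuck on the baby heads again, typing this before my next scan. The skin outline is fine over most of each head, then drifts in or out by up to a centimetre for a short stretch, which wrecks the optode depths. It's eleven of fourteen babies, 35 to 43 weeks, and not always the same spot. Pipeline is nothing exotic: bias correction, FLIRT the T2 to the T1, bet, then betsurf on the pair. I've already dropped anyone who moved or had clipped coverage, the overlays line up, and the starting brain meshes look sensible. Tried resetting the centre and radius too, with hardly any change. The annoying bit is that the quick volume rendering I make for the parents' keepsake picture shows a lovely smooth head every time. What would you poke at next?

I'd take the T2 out first and rerun betsurf with --t1only on two or three bad heads. Betsurf searches outward from the brain mesh for an adult pattern of skull and scalp intensities. A newborn's layers are so thin that it can pick the wrong edge in patches, and the T2 can make that substantially worse even when well aligned, in term as well as preterm babies. The reason isn't certain, but its poorer scalp contrast may pull the fit off an edge that the T1 shows clearly.

Your keepsake picture is the useful clue, because it shows that the boundary between skin and air is clean in the data. Even on T1 alone, betsurf can occasionally miss by a centimetre, while simple thresholding tends to be as accurate on average with much smaller worst-case errors. For optode depths, I'd therefore build the scalp directly from the T1 and compare it with the rerun:

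- Threshold just above the background noise, starting with Otsu's automatic threshold. If that clips the skin, try the rendering's cutoff or roughly 10% of the robust intensity range.
- Keep the largest connected component, close gaps with a kernel of about 2 mm, and fill holes in all three planes. Cap the neck first so that the interior fills properly.
- Mesh it with marching cubes and smooth lightly with a method that limits shrinkage, such as Taubin.
- Overlay it on the original slices, since renderings can hide small offsets. Aim for agreement within about a voxel under the optodes, and watch for ear protectors or padding stuck to the skin.

If you need to keep betsurf and it still wanders without the T2, there are two other things to check. Your rendering may use the raw image, whereas bias correction can amplify background noise or flatten the scalp signal, so try the uncorrected T1. Then check the T1 to standard space matrix that betsurf takes, as this is separate from your T2 alignment and an adult template can fit babies badly. Change one thing at a time, and leave the centre and radius alone, since the brain meshes are fine.

Whichever method leaves the smallest local errors, use it for all fourteen and recompute the depths. Measure them from skin to a cortical segmentation if you have one, because betsurf's skull surfaces are likely to be unreliable in the same patches.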